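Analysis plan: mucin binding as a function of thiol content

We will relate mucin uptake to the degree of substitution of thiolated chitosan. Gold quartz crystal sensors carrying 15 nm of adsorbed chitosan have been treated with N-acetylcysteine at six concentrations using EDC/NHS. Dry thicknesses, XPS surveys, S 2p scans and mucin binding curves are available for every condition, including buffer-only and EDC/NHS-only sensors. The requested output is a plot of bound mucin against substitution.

Sensors will first be screened for coating integrity. Excess thiol appears to displace chitosan and bind gold, so high sulfur could mean that mucin met a stripped surface.

We will exclude conditions showing thickness below the buffer-only control, especially with rising Au 4f, or gold thiolate near 162 eV. Thinning and rising gold precede detectable thiolate, so its absence will not clear a sensor.

Only retained sensors will enter the plot, with loading based on total sulfur multiplied by the 164 eV area fraction. Excluded sensors will receive no substitution value, even after thiolate subtraction.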